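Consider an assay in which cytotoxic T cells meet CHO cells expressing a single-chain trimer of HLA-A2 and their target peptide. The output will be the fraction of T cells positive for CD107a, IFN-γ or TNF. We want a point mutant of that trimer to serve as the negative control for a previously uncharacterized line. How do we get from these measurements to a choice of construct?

Most people would make K66A, since it silences many HLA-A2-restricted receptors. But activation arises from a particular receptor meeting a particular complex, and K66A still stimulates a line directed against hepatitis B. V152E abolishes that line's response and that of an unrelated receptor. It therefore goes first, numbered along the mature heavy chain, although its effect on further receptors is unestablished.

Now work backward from a background-level reading. It could arise because the peptide never stimulated, because too little trimer reached the surface, or because the mutation removed activity. Only the last is what we want.

To exclude the first, mutate the cognate trimer and require its wild type to activate these same T cells. To exclude the second, express both transiently and match total surface HLA-A2 staining. After three hours of coculture, mutant readings that resemble untransfected cells on all three markers can then be credited to the substitution.

If a response persists, screen other helix substitutions. If none does, accept V152E once stable clones confirm it.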